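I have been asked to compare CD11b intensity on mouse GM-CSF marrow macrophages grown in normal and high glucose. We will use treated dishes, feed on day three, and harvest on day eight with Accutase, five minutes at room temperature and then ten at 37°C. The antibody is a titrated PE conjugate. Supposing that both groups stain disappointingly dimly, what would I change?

Before shopping for another antibody, I should consider that the antigen has to come through an enzyme bath. A reagent used to free or open a sample can carry off its most accessible components, leaving them looking naturally scarce. In older Toxoplasma cysts, continuous mild detergent strips a protein from the periphery that a brief pulse preserves. Young cysts are less affected by the same treatment.

For me, the harvest is that long detergent exposure and CD11b is the protein at risk. I would underestimate expression, and treating both groups alike would not guarantee equal losses. A brighter dye would only amplify what survived.

I would change the harvest first. Accutase with this warm step lowers CD11b staining, probably by proteolysis, while ten minutes at room temperature leaves it about as bright as an enzyme-free harvest does. I will use 4 mL per 10 cm dish for ten minutes on the bench, collect into cold serum-containing medium, then gently scrape and pool the rest. For each glucose level, I will also scrape a dish after 15 minutes in EDTA on ice. The live-cell intensities should agree within replicate variation, and if Accutase still gives less, I will shorten it.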